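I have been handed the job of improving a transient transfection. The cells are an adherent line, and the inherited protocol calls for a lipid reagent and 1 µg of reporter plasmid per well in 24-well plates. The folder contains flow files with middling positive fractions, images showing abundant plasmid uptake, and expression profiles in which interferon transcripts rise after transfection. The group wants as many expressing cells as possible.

My instinct is to add plasmid, but that would address delivery, and delivery looks fine. The interferon makes me suspect that the cells detect the DNA and shut expression down. If so, our dose could be ten times too high.

I therefore need a series that goes well down: 1, 0.5, 0.25, 0.1 and 0.05 µg, three wells each. Should the lipid follow? No, I will pipette the same volume throughout, however odd the ratio looks. Nor will I equalize DNA mass with empty vector, since that puts back the suspected stimulus.

On days one and two I will collect percent positive, intensity and live counts, then take the smallest dose that sits on the plateau. IFNL1 RT-qPCR against a lipid-only well will show whether the response eases. Downstream antiviral genes could stay high regardless.

The evidence for this approach is narrow, so I need to see it work with our construct. Even success will not prove an immune cause, because the altered ratio might improve the complexes.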